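A Foxl2-positive, Sox9-negative cell in a fetal mouse gonad is usually scored as an ovarian granulosa cell. During sex reversal, however, another population with that staining pattern expands, and the granulosa count comes out too high.

Likewise, the marker O4 normally identifies the lineage that makes myelin, but rat fat stromal cells given the factor Sox10 display it without fully converting. Both identifiers lose their exclusivity in new surroundings.

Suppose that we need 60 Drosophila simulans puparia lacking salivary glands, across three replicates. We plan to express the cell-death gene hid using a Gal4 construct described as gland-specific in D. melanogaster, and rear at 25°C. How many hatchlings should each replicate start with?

A borrowed identifier may select extra cells in its new host. Our driver stands where those stains do, but would kill its extras, so no starting number may suffice. Even in melanogaster, AB1, C147, T155 and 34B give no survivors with hid, probably through expression in vital tissues. There, unheated GawB-derived hsp70-Gal4 removes glands and permits pupariation. In simulans, both outcomes need testing.

1. Try GawB-derived hsp70-Gal4, checking for gland-only GFP in every instar.
2. Pilot the hid cross at 25°C, always below 30°C, on fresh, moist yeast paste.
3. Confirm gland loss. If every larva dies, change the driver.
4. Otherwise, start each replicate with at least 20/p hatchlings, where p is the lower confidence limit of the fraction pupariating.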